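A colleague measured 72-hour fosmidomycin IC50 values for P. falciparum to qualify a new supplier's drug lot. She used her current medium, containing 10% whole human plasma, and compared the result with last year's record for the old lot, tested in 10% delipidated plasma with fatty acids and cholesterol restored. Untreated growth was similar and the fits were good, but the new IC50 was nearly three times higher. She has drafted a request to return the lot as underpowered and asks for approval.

The new lot was tested in whole plasma and the old lot in delipidated plasma. That alone could produce a gap of this size. Even at 10%, plasma supplies lipid, probably geranylgeraniol, that parasites salvage for protein prenylation when their own synthesis is inhibited. Restored fatty acids and cholesterol do not replace it, and untreated controls cannot reveal its loss.

The return should wait for the following comparison.

1. Divide plasma from each of several donors, and delipidate one portion.
2. Remove the solvent by dialysis, then add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated medium.
3. Test both lots in both media together, centering the delipidated series threefold lower.
4. Calculate IC50(new)/IC50(old) within each donor and medium, and summarize on a log scale.

Lot ratios near one would clear the supplier, while consistently higher ratios would justify a chemical assay and a complaint. The threefold medium effect is only a rough expectation, which these plates will also check. Future specifications should name the medium, since neither delipidated plasma nor lipid-rich albumin eliminates salvage.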